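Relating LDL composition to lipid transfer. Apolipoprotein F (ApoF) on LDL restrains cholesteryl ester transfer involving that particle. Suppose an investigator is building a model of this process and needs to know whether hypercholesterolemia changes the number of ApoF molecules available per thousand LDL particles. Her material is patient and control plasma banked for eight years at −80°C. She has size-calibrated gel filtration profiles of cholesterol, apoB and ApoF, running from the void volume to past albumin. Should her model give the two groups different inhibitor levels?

The answer depends on recovering what LDL carried before it was banked. During prolonged freezing, LDL sheds ApoF, which then elutes at roughly 96 kDa. Ratios taken from the LDL fractions would be near zero, and the model would wrongly treat both groups' LDL as almost free of inhibitor.

The investigator should divide each ApoF profile at its valleys, total concentration times volume in each peak, and convert to moles. She then calculates:

**ApoF per thousand particles = 1,000 × (LDL-peak ApoF + 96 kDa ApoF) ÷ LDL apoB.**

Each LDL particle contains one apoB. The denominator must cover the complete LDL peak, since all of it contributed released protein. The HDL-associated 470 kDa pool seems unaffected by storage and stays out of the numerator.

She can then compare these reconstructed ratios between groups stored equally long. Support for the reconstruction is still slender, so she should confirm that fresh plasma lacks the 96 kDa peak and test how sensitive her model is to these inputs.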